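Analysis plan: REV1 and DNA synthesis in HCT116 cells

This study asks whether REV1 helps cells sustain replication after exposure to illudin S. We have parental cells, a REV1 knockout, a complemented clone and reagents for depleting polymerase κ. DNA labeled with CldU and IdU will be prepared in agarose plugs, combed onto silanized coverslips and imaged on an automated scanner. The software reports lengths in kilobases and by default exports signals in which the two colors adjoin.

Each combed track records how far a fork traveled while one label was available, so it reflects only the obstacles present during that pulse. The effect of illudin S keeps developing for hours after removal, probably because cells must reduce the drug before it alkylates DNA. IdU added at washout could therefore miss most of a REV1 defect. We will delay that pulse, even though this separates the colors.

1. Cells will receive 25 µM CldU for 30 minutes before any drug, providing an undamaged baseline.
2. After washing, they will receive 50 ng/ml illudin S or vehicle for one hour.
3. They will be washed and held for three hours in medium containing neither drug nor label. This is the step that matters most.
4. They will receive 250 µM IdU for 30 minutes, followed by a cold PBS wash and harvest.
5. The scanner's adjacency filter will be switched off. Forks move, finish and start during the four unlabeled hours, so nearby signals will not be paired.
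6. Within each condition and replicate, we will compare the two length distributions and report R = median IdU length / median CldU length.

Every genotype will have a vehicle control with identical timing, which should give R close to one. Because treated parental cells may show little change, polymerase κ depletion will serve as the check on drug activity. A drug-dependent fall in R that is greater in the knockout and reversed by complementation will support a role for REV1.

Three hours is a provisional interval with limited support, and slow adduct formation is an inferred explanation. Since activation capacity differs among cell lines, we will first test gaps of zero, one and three hours. The shortest that clearly distinguishes the depleted control from parental cells will be fixed for all samples. We will avoid extending toward six hours, when fork collapse may become mixed with slowing.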